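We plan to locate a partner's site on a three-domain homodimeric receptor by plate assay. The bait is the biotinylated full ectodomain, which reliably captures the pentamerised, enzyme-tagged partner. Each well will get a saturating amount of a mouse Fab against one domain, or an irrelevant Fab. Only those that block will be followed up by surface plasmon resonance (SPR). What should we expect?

Best answer: Cross-reaction with a secondary antibody can't trouble you, because your prey carries its own enzyme.

Assigning domains on plates and pursuing only hits does resemble a risky design. A domain cut from a homodimer can be blank as bait and prey while binding normally by SPR, possibly because it has lost its pairing. Whatever the mechanism, though, that failure requires an isolated fragment. Your bait is the full ectodomain in every well, in a form already known to work.

Expect a Fab that covers the site to lower the signal, and those binding well away from it usually to match the irrelevant control. Blocking suggests proximity without proving contact, and a Fab can bind the right domain without blocking. Run the plate as planned and follow up the blockers.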